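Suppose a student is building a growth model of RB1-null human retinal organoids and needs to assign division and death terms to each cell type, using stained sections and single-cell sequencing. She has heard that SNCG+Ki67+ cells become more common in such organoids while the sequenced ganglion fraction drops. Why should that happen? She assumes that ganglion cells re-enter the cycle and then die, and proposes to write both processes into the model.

The two measurements do not count the same cells. Proliferating cone precursors in these organoids express SNCG, as well as the horizontal marker PROX1. Staining for one marker groups them with neurons, whereas annotation from many genes groups them with cones.

That overlap is established, but its share of the staining excess is not, and progenitors or immature neurons may contribute. The smaller sequenced fraction probably reflects blocked differentiation, although earlier death or dilution by expanding cells could also produce it. The pattern therefore does not demonstrate that ganglion cells divide and then die.

To obtain inputs for a model, stain nuclei, Ki67, SNCG and a cone marker together, choosing one that labels the tumor-like cells and spares control ganglion cells. Score each cell in z-stacks, and use a further VSX2 panel to flag likely progenitors among cycling, cone-negative cells. Express each class as a number per organoid.

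The student should give cone-positive cells their own compartment, enter the cone-negative, non-progenitor remainder as candidate ganglion cells, and fit a ganglion death term only to a direct measurement of death.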